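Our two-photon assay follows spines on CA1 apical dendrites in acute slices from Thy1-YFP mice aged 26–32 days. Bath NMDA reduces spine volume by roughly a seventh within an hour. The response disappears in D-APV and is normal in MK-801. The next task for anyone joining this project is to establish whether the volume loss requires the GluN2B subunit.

The normal response in MK-801 is the telling detail, because it means that these spines shrink with the pore blocked. Ro 25-6981 reduces current allosterically and spares such shrinkage, so it would wrongly exclude GluN2B. Ifenprodil shares its site and may do likewise.

1. Prepare 2 µM conantokin-G. It competes at the GluN2B glutamate site and therefore opposes the binding event that starts shrinkage. This choice matters more than any other.
2. Incubate slices in peptide or vehicle for 40 minutes before recording, and continue throughout imaging to keep the site occupied. Begin with eight or nine mice per group, adjusting for pilot variance.
3. Collect stacks every 4 minutes for a 30-minute baseline. Follow about 15 spines on several segments so that no single branch dominates.
4. Apply 20 µM NMDA for 3 minutes, then image for an hour to capture the lasting change.
5. Calculate F/F₀ to estimate relative volume. F is integrated spine fluorescence after background subtraction and correction for overall brightness changes, and F₀ is its baseline mean.
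6. Reject experiments whose fitted baseline drifts more than 7%, since drift can mimic this small effect.
7. Compare groups at 50–60 minutes using one value per mouse, because spines from one animal are not independent. GluN2B dependence should appear as a loss of most shrinkage.
8. If shrinkage persists, test the peptide's activity on field potentials isolated with 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin. Expect about two-thirds inhibition. Never substitute synaptic depression for imaging, because the two can respond differently to drugs.
9. Confirm by GluN2B deletion or tail replacement if possible. The peptide's selectivity is not fully known, and it also inhibits mixed GluN2A/GluN2B receptors, so it cannot identify the assembly.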